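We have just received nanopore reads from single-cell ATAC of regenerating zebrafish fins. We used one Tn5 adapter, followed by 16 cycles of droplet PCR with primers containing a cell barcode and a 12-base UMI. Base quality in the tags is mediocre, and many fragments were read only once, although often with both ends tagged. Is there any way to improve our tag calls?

Most dual-barcode reads from this chemistry contain two copies of one UMI, probably because a strand's complementary adapters pair and it copies its own tag. Correcting each end separately wastes that redundancy. Reverse-complement one tag, reconcile the barcodes, and compare the UMIs using an edit-distance limit that within-cell shuffled pairs seldom meet. For matches, resolve disagreements using base quality. Keep unmatched reads without merging their UMIs, and keep single-barcode reads. Expect around four in five pairs to match, but check, since that estimate comes from mammalian cells on one platform.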